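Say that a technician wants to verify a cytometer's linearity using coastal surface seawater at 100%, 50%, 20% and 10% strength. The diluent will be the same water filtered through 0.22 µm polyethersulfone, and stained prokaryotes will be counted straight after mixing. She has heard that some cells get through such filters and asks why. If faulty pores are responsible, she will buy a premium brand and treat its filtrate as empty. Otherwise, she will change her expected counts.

**1. How much is known about why cells pass, and which option should she choose?**

Size is part of it, as smaller cells pass more readily. About a tenth of the heterotrophic prokaryotes in such water come through, with different taxonomic proportions from those retained. Some larger cells pass too. Oversized pores or cell flexibility might account for those, but neither explanation has been demonstrated. She therefore has no grounds for assuming that a dearer filter gives empty diluent. She should keep her filter and change her expected counts.

**2. How does she get the right expected counts?**

She prepares the diluent with her usual membrane and volume, then stains and counts it fresh, alongside whole water and a cell-free blank. All three need the same settings, chosen to detect small, dim cells. She subtracts the blank from both samples and divides filtrate by whole water to obtain f. A filtrate no higher than the blank means carryover is negligible. Her own value is best because membrane materials differ in passage, although 0.12 serves for polyethersulfone when no count is possible.

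For whole-water abundance N and whole-water fraction D, she then calculates:

Expected count = N × [D + (1 − D) × f]

She counts each mixture promptly, subtracts the cell-free blank, and compares the result with this value. The filtrate cannot serve as the blank, because it holds real cells.

**3. If N is 1,000,000 cells per mL and f is 0.12, what should a good instrument read?**

The three diluted tubes should give 560,000, 296,000 and 208,000 cells per mL. Simple dilution predicts 500,000, 200,000 and 100,000, so an accurate cytometer would seem to overcount about twofold at the bottom of the series. She should plot her readings against the corrected values and accept linearity if they agree within her usual tolerance.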